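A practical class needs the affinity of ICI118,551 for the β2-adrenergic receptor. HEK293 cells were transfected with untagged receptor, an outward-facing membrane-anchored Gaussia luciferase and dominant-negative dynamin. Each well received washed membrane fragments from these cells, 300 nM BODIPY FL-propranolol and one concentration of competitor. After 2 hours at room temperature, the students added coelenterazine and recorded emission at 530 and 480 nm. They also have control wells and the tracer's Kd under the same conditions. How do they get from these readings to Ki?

Most people would first fit a one-site curve, and following the signal back to its source shows that this is right here.

The luciferase transfers energy to nearby bound tracer. Specific signal S is therefore roughly proportional to receptor density N times occupancy. With tracer L and competitor I:

S ∝ N × L/[L + Kd(1 + I/Ki)].

Dividing by the tracer-only signal cancels N, provided the competitor leaves N unchanged. That assumption is unsafe in living cells at room temperature. There, low ICI118,551 concentrations raise the signal despite dominant-negative dynamin, possibly by bringing receptors to the surface, and the incubation belongs on ice.

These wells contain washed membranes, which have no working delivery pathway. N cancels, leaving:

S/S₀ = (L + Kd)/[L + Kd(1 + I/Ki)].

Setting this to one half gives Ki = IC50/(1 + L/Kd).

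Use the room-temperature readings as they are. Calculate each 530/480 ratio, subtract the tracer-free ratio, normalize to tracer alone and fit the decline. Then convert the IC50 with L = 300 nM.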